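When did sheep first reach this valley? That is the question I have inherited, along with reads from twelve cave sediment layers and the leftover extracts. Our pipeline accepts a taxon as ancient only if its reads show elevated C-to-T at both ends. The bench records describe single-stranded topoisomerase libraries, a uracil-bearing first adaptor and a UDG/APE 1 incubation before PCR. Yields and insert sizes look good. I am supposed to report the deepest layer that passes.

The UDG incubation is what matters in those records. It destroys dimers, but the glycosylase also removes uracils from ancient inserts, and prior copying doesn't guarantee protection. Such libraries can keep their 5′ C-to-T rise and lose the 3′ one, so our rule could reject real sheep in every layer. Good yields tell me nothing about this.

I'll plot each end separately first. If only the 5′ end rises, I'll remake a library from the same extract. That check matters because the asymmetry is unexplained and thinly documented.

For the remake, I need a short, HPLC-purified, 5′-phosphorylated first adaptor whose uracil is replaced by dSpacer, an abasic analogue that holds dimers down without UDG or APE 1. I'll ligate it, copy with Taq, add the second adaptor, purify, fill in at 72°C for five minutes and amplify with a uracil-tolerant enzyme. Blanks and serial dilutions will show whether DNA-poor layers risk dimers returning.

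If the 3′ rise comes back, I'll rebuild the remaining libraries before naming an earliest layer.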